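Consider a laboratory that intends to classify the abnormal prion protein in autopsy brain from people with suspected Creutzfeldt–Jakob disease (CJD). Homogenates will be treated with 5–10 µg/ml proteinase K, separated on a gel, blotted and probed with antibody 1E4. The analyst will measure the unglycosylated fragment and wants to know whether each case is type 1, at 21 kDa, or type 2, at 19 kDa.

**1. Would a 19 kDa band on these blots establish type 2?**

No. At such low enzyme concentrations, 1E4 shows a band of about that size in type 1 brain, and largely protease-sensitive abnormal protein can produce one as well. Although one might expect incomplete digestion to leave a larger fragment, here the apparent fragment is smaller. The type remains undetermined.

**2. How should the experiment be run?**

Use more than 25 µg/ml proteinase K, such as 50 µg/ml at 37 °C for an hour, and probe a duplicate blot with 3F4. Confirm that equally loaded and exposed controls show 21 kDa for type 1, 19 kDa for type 2 and no signal for non-CJD brain. Then classify each case by its dominant unglycosylated band.

**3. What if nothing survives that digestion?**

Prion disease is still possible, because the stronger treatment removes protease-sensitive forms. Leave the case untyped and test frozen sections for abnormal protein by thermolysin histoblotting (150 µg/ml, 70 °C, one hour), using 3F4 and a non-CJD comparison.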